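Read a tissue-wide motif analysis hastily, and you might decide that only broadly active factors matter when genetic variants open or close chromatin. But a factor confined to one cell type touches few regions, and its signal drowns among the others. It can emerge when you test that cell type's regions separately.

Or take bacteria near an antibiotic's inhibitory dose. Their Raman spectra, which are chemical fingerprints, can move in opposite directions or stay still. Average them and the drug seems to do little, although many cells are reacting. Both analyses lose a strong effect by merging things that behave differently.

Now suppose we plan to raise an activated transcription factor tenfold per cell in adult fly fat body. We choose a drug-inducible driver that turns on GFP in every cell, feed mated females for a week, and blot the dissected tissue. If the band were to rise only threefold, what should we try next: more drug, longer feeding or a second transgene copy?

Each option assumes that all the cells fall short, yet the blot has merged them. Cells rich in the factor could be buried like that cell type's regions, among neighbours as still as the unresponsive bacteria. We need no opposing shifts for this. If a fifth of the cells respond, threefold overall means elevenfold in those cells, and pushing harder might simply overdose them.

What about the GFP? It tells you where the driver works. A different protein can still accumulate in only a minority, for reasons that aren't established. So the next experiment is to stain for the factor itself, with and without drug, under the blot's conditions. Counterstain nuclei so that dark cells get counted, and set your threshold from the uninduced flies. If only a fraction f responds and the rest are unchanged, divide the bulk increase over baseline by f and add one. Compare that figure with your tenfold goal before altering the induction.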